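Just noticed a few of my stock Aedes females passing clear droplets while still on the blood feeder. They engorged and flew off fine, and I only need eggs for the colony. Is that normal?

Yes, that's completely normal. A female takes in roughly her own weight in blood or more, and much of that is water and salt she doesn't need. Her Malpighian tubules start clearing the excess within a minute or two, so clear droplets can appear while she is still on the feeder and continue for an hour or two afterwards. This lightens her for flight while she keeps the protein for her eggs. The others are almost certainly doing the same after they leave.

Since yours engorged and flew off, there's nothing to change. Put the usual 10% sucrose back and keep them at around 27 °C and 70 to 80% humidity. About three days after the meal, add a cup partly filled with water and lined with damp filter or germination paper, and leave it for two or three days.

Assuming they're aegypti or albopictus, keep the collected paper moist for another two or three days before air drying it, because young eggs collapse if they dry too soon. Store it dated in a closed container at insectary temperature, and hatch within two or three months for the best yield.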